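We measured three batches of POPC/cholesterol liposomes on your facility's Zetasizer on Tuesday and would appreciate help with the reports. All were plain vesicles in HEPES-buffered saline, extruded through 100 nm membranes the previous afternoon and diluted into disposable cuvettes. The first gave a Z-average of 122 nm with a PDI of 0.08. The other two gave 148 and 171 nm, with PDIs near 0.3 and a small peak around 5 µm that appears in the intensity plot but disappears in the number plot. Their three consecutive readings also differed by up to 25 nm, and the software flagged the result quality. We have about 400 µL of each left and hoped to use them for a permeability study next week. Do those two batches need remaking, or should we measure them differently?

Those two batches probably need only re-extruding. The first looks good, but the larger sizes, high PDIs and unstable readings of the others suggest some aggregates or oversized vesicles, perhaps from a torn or poorly seated membrane. Dust is the other likely cause. Large particles scatter so strongly that a few can produce that 5 µm peak, although its absence from the number plot doesn't clear the samples.

To check, dilute 10 to 20 µL of each into 1 mL of freshly 0.2 µm filtered buffer in a clean cuvette, avoiding bubbles. Equilibrate for two minutes at 25 °C and take three readings, with the good batch as a control. If they now read near 120 nm with PDIs around 0.1, the problem was the measurement and you can use them.

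Otherwise, give each 21 passes through a fresh 100 nm membrane and remeasure. Prewet the extruder, and consider diluting with the same buffer to limit losses from your 400 µL. Spinning for five minutes at 10,000 g can clear debris, but may leave multilamellar vesicles that would distort permeability rates.

Store them at 4 °C without freezing, and recheck size on the day. I'd remake them only if the PDI stays above 0.2, or if your assay needs an encapsulated dye, which is best added at hydration.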